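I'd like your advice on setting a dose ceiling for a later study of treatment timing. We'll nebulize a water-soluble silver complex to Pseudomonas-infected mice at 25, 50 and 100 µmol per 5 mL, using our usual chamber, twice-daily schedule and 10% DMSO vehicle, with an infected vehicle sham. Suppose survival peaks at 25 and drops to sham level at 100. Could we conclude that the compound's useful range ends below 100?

You would be varying one component of a mixture and crediting the whole curve to it. Even a component held fixed can bend a curve, if its effect depends on how much of the other is present. A zero-dose control tells you about that fixed component only at zero.

Your fixed component is DMSO, and the downturn you describe is what it appears to produce with soluble silver complexes in this model. High doses that protect well in water can give little or no benefit in 10% DMSO. The evidence is sparse and the mechanism unsettled, but you could set the ceiling too low and carry a weaker dose into all your timing work.

Since a constant solvent doesn't drop out of a dose response, run the series in sterile water with its own infected sham. If you also need to relate it to your usual vehicle, add concurrent DMSO bridging arms at 25 and 100 µmol and a DMSO sham. A downturn confined to those arms would implicate the combination. Set the compound's ceiling from the water series.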